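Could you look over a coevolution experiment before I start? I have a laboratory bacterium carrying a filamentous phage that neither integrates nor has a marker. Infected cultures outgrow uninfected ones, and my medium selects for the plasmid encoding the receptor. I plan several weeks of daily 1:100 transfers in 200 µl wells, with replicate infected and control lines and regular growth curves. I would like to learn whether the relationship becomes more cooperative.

The standard plan is to dilute each infected culture and trust daughters to inherit the phage, but most of your lines could lose it within weeks that way. Neither the growth benefit nor receptor selection ensures persistence. Imperfect inheritance is the likely reason, though resistance has not been ruled out. Your curves might give no warning, because lines can keep growing quickly without phage.

I would add a few susceptible hosts at every transfer, as follows.

1. Start an overnight culture of uninfected ancestor from the freezer each day, using your experimental medium. This keeps the supplement from evolving.
2. Make a hundredfold dilution, and put 2 µl into 196 µl of medium along with 2 µl of yesterday's whole culture.
3. Check that the newcomers make up about 1%. Their share is A/(A + E), where A is ancestral volume times density and E is transferred volume times density. Change the dilution if the densities are unequal.
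4. Give your controls the same addition. It brings in ancestral genes and, in infected lines, horizontal transmission, which matters when you interpret cooperation.
5. At every fifth transfer and the last, filter a sample from each line. Place 2 µl on a 0.7% agar overlay containing susceptible ancestor. Include controls to detect cross-contamination.
6. Use PCR for phage genes wherever a spot is negative, as defective or integrated genomes may remain. A positive spot establishes production without telling you how many cells are infected.
7. Measure how evolved phage affects ancestral growth. A phage whose own hosts thrive may still harm the ancestor.

The 1% figure comes from M13 and is not a proven optimum. Try several fractions in your system, including zero, and take the lowest that keeps the phage. If you want a treatment with predominantly vertical transmission, leave it unsupplemented and add replicates to allow for losses.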